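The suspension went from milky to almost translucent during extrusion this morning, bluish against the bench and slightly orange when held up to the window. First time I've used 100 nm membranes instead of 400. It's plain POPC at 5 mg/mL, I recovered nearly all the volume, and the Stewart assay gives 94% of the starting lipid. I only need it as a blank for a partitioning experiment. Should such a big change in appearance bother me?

No, that's just how a good 100 nm extrusion should look. Large, multilamellar vesicles scatter strongly and look milky, while small ones scatter much less and favour blue light, leaving the transmitted light slightly orange. With 94% of the lipid and nearly all the volume recovered, you've lost very little.

Go ahead and use it as your blank, matching the lipid concentration to your samples using the Stewart value. If your readout is optical, use the same pore size for blank and samples so that their scattering backgrounds match.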